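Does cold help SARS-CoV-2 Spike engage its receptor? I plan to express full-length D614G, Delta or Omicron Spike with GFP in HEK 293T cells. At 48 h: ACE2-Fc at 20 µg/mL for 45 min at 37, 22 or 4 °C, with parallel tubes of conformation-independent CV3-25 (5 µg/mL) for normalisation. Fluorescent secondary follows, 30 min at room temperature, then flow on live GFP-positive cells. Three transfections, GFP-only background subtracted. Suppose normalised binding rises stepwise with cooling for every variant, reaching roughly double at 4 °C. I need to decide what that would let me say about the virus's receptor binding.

Flow binding assays were developed for stable cell-surface proteins, and they assume that the amount of target stays constant while ligand binds. Applying the result to a virus also assumes that the displayed protein behaves like the viral one. Spike needs examining on both counts.

Spike on cells differs from virion Spike in density, cleavage and membrane surroundings. To make the result specific to cells, those differences would have to abolish or reverse the temperature response. Yet the likely causes of that response, the energetics of the ACE2 contact and the opening of the receptor-binding domains, reside in the ectodomain, which is the same in both settings. The size of the effect could differ on particles, but its direction should carry over.

The amount of target could also change in the warm tubes. Internalisation and general effects on staining are largely covered by CV3-25 at matched temperatures. Shedding of S1 is not, because CV3-25 recognises S2, and ACE2 can promote shedding. To explain the whole result, however, about half of the binding-competent S1 would have to disappear within 45 minutes at 37 °C, with an appreciable loss at 22 °C too. All three variants carry D614G, which stabilises S1 retention, so a partial contribution is more plausible than a complete explanation.

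The shared secondary step at room temperature could let the samples drift toward one another. With free ACE2-Fc washed away and bivalent binding slowing dissociation, that would tend to shrink the difference a little and would not readily create a stepwise trend.

The result would support saying that cooling enhances ACE2 engagement by membrane-anchored Spike in all three variants, by about twofold at 4 °C under these conditions, and that virions probably behave likewise. A single concentration of dimeric ligand does not establish a twofold change in affinity, and better binding does not by itself show greater infection or transmission in the cold.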